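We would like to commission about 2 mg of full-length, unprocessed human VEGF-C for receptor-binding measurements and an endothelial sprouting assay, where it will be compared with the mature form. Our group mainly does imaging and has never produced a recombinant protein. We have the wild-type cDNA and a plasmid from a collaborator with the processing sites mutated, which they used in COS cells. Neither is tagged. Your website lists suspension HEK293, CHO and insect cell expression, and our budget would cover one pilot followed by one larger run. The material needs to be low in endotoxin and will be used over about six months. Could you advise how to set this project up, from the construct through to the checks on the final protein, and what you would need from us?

We would use the processing-site mutant in suspension HEK293, since mammalian cells cleave wild-type VEGF-C into a mixture. We would first sequence it to confirm that both the N-terminal and C-terminal sites are disabled, scan the whole precursor for possible backup sites (Arg-X-X-Arg), then subclone it with a C-terminal His tag.

The pilot would compare HEK293 and CHO at 50 to 100 mL each, harvesting on days three and five, with a small wild-type control in each. Cell lines differ in their proteases, so a mutant that stays intact in COS may still be cut in another host, and we would blot both media for processed forms before scaling up. We would choose on intact protein recovered after trial purification, with negligible cleavage, and size the main run for twice your requirement, probably several litres. Insect cells are the fallback if secretion is poor, although their glycosylation differs.

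Purification would be by nickel affinity and size exclusion in endotoxin-free buffers. Final checks should include reducing and non-reducing gels, a VEGF-C blot, mass spectrometry, aggregation, VEGFR-3 binding and endotoxin, aiming below 0.1 EU per microgram. Reducing gels matter because cleaved pieces stay disulfide-linked. Single-use aliquots at −80°C should cover six months, and we would test a thawed one.

Please send about 10 micrograms of each plasmid, maps, your collaborator's permission and COS blots, plus your working concentrations, buffer restrictions and binding method.

Buy carrier-free, mammalian-expressed mature VEGF-C and compare at equal molarity. Blot the sprouting medium afterwards too, because endothelial or serum proteases may still activate the mutant at other sites.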